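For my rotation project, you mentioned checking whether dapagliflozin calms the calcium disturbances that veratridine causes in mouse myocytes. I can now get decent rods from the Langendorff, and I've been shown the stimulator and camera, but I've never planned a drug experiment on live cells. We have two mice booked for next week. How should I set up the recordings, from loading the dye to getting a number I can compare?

Compare separate coverslips pretreated with dapagliflozin or vehicle, then challenged with veratridine. Use the first mouse to find a dose that sustains extra transients without killing cells, and the second for the comparison. Start veratridine near 20 nM, because paced cells gain sodium with every beat and higher doses can overload them with calcium irreversibly. Your window may differ, so step up gradually if cells stay regular, or down if they round up.

1. Settle cells on laminin-coated coverslips for 30 minutes, and use them within six hours.

2. Load each coverslip with 2 to 5 µM Fluo-4 AM and 0.02% Pluronic for 20 minutes in the dark at room temperature, then wash for 20 minutes.

3. Pretreat for 15 minutes with 1 µM dapagliflozin or vehicle in Tyrode's containing 1 mM calcium. Match DMSO, at most 0.1%, and alternate groups, aiming for four coverslips each.

4. Pace at 1 Hz, about 20% above threshold, for two minutes. Choose striated rods that follow faithfully without extra events and record 50 seconds at 50 frames per second or faster, using dim light and logging stimulus times.

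5. Add veratridine for five minutes, maintaining the pretreatment, and record the final 50 seconds continuously.

6. Subtract background and divide by baseline diastolic fluorescence. Your main number is the count of calcium peaks per cell that don't coincide with a stimulus, averaged per coverslip. Count cells that die too.

Rehearse the solution changes beforehand, and include 10 µM ranolazine as a positive control if cells allow. Treat next week as a pilot, since mice are your true replicates.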